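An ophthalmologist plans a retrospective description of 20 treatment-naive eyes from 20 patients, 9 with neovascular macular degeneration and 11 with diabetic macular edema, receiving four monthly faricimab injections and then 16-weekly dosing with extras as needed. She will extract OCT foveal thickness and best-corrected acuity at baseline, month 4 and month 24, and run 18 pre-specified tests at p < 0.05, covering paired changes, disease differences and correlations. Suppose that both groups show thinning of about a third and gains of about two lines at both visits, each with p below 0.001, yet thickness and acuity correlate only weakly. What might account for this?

I first wonder whether 18 tests could have manufactured the improvements. With no real effects, I would expect about one positive at 0.05, but these results all beat even the Bonferroni threshold of about 0.0028. Multiple testing is not a credible explanation.

Next I ask what thickness assumes when used as a stand-in for vision. It works best when swelling is the main fault in an otherwise intact retina. These eyes only partly fit that description. Macular degeneration brings photoreceptor loss, fibrosis and atrophy, while diabetes brings ischemia and disorganised inner layers. Two equally dry retinas can therefore see very differently, and thinning can reflect tissue loss as well as fluid clearance.

I also note that correlations from 9 to 20 eyes are imprecise. An observed coefficient of 0.2 in 20 eyes has a 95% interval of roughly −0.3 to 0.6, so a moderate relationship could remain.

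I would read both improvements as real and consistent with faricimab's expected action, although an uncontrolled series cannot isolate the drug's share. The weak correlation is unsurprising, because thickness mainly tracks fluid, whereas acuity depends on surviving neural tissue and starting vision. Ellipsoid zone integrity, fibrosis and ischemia would probably explain individual outcomes better.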